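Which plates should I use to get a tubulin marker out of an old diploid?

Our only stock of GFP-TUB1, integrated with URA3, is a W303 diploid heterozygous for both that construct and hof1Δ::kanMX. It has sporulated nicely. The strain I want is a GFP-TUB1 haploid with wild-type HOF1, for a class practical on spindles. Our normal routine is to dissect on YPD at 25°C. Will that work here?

Yes, use your normal routine. Synthetic complete plates would matter if you wanted the hof1Δ segregants, which in W303 mostly grow on them at 25°C but die on YPD. You want the spores with intact HOF1, and those grow well on rich medium.

Dissect a dozen or so tetrads and expect about two colonies from each, with roughly half of the survivors carrying your construct. Pick Ura-positive, G418-sensitive colonies, confirm that their spindles fluoresce, and freeze them. Losing the deletion spores costs you nothing.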